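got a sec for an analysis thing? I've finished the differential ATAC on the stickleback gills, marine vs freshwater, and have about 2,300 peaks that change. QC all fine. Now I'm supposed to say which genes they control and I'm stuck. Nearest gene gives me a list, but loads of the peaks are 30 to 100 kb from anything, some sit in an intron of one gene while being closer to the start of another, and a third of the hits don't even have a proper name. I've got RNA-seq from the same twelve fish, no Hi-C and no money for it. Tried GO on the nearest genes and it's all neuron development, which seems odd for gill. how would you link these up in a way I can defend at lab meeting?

I'd combine distance with your RNA-seq and call the results candidate targets. Assign peaks within 2 kb of a TSS to that gene. For the rest, including intronic peaks, correlate accessibility with expression of every gene within 100 kb across your twelve fish, using peaks on other chromosomes as a null.

Ecotype alone will drive correlations, so rank links highest when the gene is differentially expressed and the trend survives adjusting for ecotype. Power is limited, so leave ambiguous peaks unassigned.

The neuron terms probably reflect bias: neural genes are long, with big intergenic regions, so they collect peaks. Rerun GO on gill-expressed genes, using all your accessible peaks to define the background, or use rGREAT. For unnamed genes, keep the Ensembl IDs and pull zebrafish orthologues from BioMart.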